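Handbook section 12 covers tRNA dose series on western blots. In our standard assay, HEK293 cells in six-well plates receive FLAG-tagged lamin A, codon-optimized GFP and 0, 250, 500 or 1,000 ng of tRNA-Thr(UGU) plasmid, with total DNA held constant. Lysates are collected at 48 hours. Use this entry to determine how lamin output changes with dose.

1. Stain for total protein before probing, and use that as your denominator. This is the essential step. Expect this tRNA to increase GFP despite its near lack of matching codons, so dividing by GFP would shrink the lamin response.
2. Calculate (FLAG/stain at each dose) / (FLAG/stain at zero), which gives lamin's own fold change.
3. Report GFP by the same formula. Only a measured flat response qualifies it as a normalizer, whatever its sequence suggests.
4. Run a series without lamin, because the target may influence GFP.
5. Titrate unrelated tRNAs in their own wells. They test specificity, and mixing tRNA genes may cause competition.
6. Average independent transfections, because staining does not account for delivery. Assay plasmid uptake if you suspect bias.
7. Quantify both mRNAs against an endogenous reference and calculate protein per mRNA, since transcript levels can also rise.
8. When changing tRNA or cell line, measure tRNA abundance, count all codons for that amino acid and retest GFP. The evidence covers only this pairing.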